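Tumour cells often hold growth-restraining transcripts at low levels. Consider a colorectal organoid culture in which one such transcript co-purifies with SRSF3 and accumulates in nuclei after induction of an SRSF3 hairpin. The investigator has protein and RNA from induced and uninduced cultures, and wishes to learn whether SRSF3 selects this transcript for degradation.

Validation must cover the degradation machinery as well as the intended target. SRSF3 depletion in HeLa cells reduces the nuclear exosome adaptor NEXT, offering an indirect way to stabilize even SRSF3-bound transcripts. Whether organoids respond alike must be tested. Immunoblot both cultures for SRSF3, the three NEXT subunits (RBM7, ZCCHC8 and MTR4), RRP40 and a loading control, calibrating with diluted uninduced lysate. Assay a known NEXT substrate in nuclear RNA as well. Unless machinery and substrate are unchanged, present adaptor loss alongside direct targeting as an explanation.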